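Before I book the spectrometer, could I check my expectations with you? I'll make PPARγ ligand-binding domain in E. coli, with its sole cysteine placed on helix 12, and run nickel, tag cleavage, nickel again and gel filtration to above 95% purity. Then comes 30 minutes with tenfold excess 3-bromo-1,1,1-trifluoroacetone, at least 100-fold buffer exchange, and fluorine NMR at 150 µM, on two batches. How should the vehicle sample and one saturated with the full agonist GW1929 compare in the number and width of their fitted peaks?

If I imagine these spectra misleading me despite clean gels and two matching batches, I first ask what else could carry fluorine. Bacterial contaminants with exposed cysteines would take up the label, and could recur in both preparations. But they total under 5% of the protein, probably spread over several species. To rival a major receptor peak, one would have to be unusually rich in cysteine, or the exposed helix 12 site would have to label very poorly. Neither is likely, and a contaminant should not respond to GW1929.

Leftover reagent is also invisible on a gel. A tenfold excess followed by only a 100-fold exchange could leave roughly 0.1 equivalent. That might be visible, but as a very sharp line at the same position in both samples, so I would recognise it and exclude it from the count.

The other thing I couldn't see is bacterial fatty acid in the pocket, which could make the vehicle sample partly resemble an activated receptor. To erase the contrast, it would have to fill most pockets and hold helix 12 about as firmly as a full agonist. Fatty acids are generally much weaker stabilisers, so I would expect at most some shift in the vehicle populations, while saturating GW1929 should displace them.

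None of these looks large enough to override the receptor's own behaviour. Without ligand, helix 12 samples several conformations on roughly microsecond to millisecond or slower timescales, which spreads and broadens the fluorine signal. A full agonist holds it mainly in the active position. So I expect the vehicle sample to give a broad envelope needing two or more overlapping fitted peaks, and the GW1929 sample to give fewer, most likely one dominant and distinctly narrower peak, perhaps with a small minor component. I would book the spectrometer.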